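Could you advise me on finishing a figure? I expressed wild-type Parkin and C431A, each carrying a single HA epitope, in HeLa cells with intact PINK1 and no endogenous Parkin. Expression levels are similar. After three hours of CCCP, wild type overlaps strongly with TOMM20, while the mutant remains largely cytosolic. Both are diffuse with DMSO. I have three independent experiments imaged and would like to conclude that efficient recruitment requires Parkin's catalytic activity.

This pattern arises because active Parkin deposits ubiquitin, which PINK1 phosphorylates to create further docking sites, whereas C431A cannot amplify its own recruitment. A self-associating tag such as GST or Ash can bypass that feedback and bring the inactive protein to mitochondria. Your HA epitope does not self-associate, so the usual reading holds. Score over 100 cells per condition in each experiment, plot the fraction showing translocation beside the DMSO controls, and report that efficient recruitment requires catalysis under these conditions.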